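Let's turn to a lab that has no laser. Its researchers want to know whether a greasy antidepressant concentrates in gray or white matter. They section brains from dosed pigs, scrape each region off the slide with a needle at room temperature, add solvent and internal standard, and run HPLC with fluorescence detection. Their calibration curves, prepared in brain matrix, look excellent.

Tie each region to ordinary homogenates from the same pigs before you compare them. Drug can decay on the slide or resist extraction, to a different degree in each tissue, so the richer region may look poorer. Standards added afterward never go through that history.

So cut gray and white matter from the opposite hemisphere, homogenize them, and assay them. Within each tissue, divide the scraped concentration by the homogenate concentration and take the geometric mean across pigs. Divide the scraped values by that factor, keep its uncertainty, and only then rank the regions.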